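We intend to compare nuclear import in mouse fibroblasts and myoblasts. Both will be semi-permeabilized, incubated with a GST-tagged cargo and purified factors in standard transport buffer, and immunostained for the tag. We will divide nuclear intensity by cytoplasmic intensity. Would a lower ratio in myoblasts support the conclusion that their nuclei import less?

Antibody reports all retained cargo, so the ratio is N/(C + B), where N is nuclear cargo, C is free cytoplasmic cargo and B is background. Washing shrinks C, so B alone could separate the cell types. Your conclusion therefore requires lowering B while preserving N.

In HeLa cells, 0.01% Triton X-100 in the transport mix lowers background while nuclei still accumulate cargo and exclude antibodies. Mouse cells need checking, so run both types with and without it. If background falls, nuclear signal holds, and nuclei exclude antibodies and cargo-sized dextran, keep Triton and compare nuclear intensities directly.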